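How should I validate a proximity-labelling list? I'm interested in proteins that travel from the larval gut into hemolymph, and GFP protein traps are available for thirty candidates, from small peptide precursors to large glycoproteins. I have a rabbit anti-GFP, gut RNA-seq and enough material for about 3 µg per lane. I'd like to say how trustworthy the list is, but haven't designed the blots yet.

Best answer: You'll be using one imperfect method to audit another. When they disagree, either could be responsible, and unless the second has been tried on known answers, all its failures get charged to the first.

Your auditor is the western, which can fail on half or more of proteins that do circulate. The reasons probably include tags being processed away, impaired secretion and background covering weak bands. A raw score out of thirty is likely to undersell your labelling.

Order traps for established hemolymph proteins too, five at minimum and preferably ten. Include scarce and processed ones, because an exclusively abundant set will probably flatter the assay. Bleed, load and expose everything identically. Accept only repeatable bands at the fusion size that are missing from untagged larvae and stronger than leakage from an intracellular GFP line.

Then compare detection rates, leaving the failed controls in. If four of ten controls show, thirty true candidates would give around twelve bands. A count near that is compatible with a good list, though it validates none of the blanks. A far lower count suggests false candidates or easier controls. Use your RNA-seq to compare detected and undetected lines by a Mann–Whitney test, rather than assuming that low expression explains the misses.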